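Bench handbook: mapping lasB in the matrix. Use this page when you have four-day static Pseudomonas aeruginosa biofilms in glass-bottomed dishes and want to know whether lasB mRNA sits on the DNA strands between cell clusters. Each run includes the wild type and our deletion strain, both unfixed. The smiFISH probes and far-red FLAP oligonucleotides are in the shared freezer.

Matrix RNA is complexed with extracellular DNA, which keeps probes out. Direct hybridisation therefore leaves strands dark even when they carry lasB.

1. Rinse gently, then give separate dishes 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C to uncover the RNA. Use 100 mM Tris, pH 7.5, with 25 mM MgCl2 and added CaCl2.
2. Rinse with nuclease-free water to remove enzyme.
3. Prepare for hybridisation with fresh 40% formamide in 1× SSC for 15 minutes at 22°C.
4. Apply 100 µL of hybridisation mix containing FLAP-annealed probes overnight at 37°C, sealed and dark to prevent drying and bleaching.
5. Wash, then reveal the strands with 2 µM TOTO-1 for 15 minutes.
6. Adopt the weakest digestion that clearly labels unbroken strands, usually 0.05–0.1 mg/mL, since excess enzyme destroys them. Recheck each enzyme lot, because activity varies.
7. Digest deletion, scrambled-probe and FLAP-only controls equally, since untreated ones would be blank regardless.

Report the signal as accessible RNA, and describe architecture from the untreated dish.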